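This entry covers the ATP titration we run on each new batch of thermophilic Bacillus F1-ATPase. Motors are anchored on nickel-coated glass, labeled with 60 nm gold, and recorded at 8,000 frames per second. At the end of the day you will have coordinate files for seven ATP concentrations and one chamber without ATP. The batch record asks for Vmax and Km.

1. Keep every track except bead pairs and tracks that jump. Choosing tidy circles can lose most rotors and lower Vmax by perhaps a fifth, while Km and the fit look normal.
2. Compute the two-sided power spectrum of x + iy, giving forward power F and reverse power R. Angle counting would miss turns whenever noise crosses the center.
3. Calculate sum(F − R)/sum(F + R) up to 4,000 Hz. To exclude drift, start at 10 Hz or 5% of typical speed, whichever is lower.
4. Trim pausing beads to their longest stretch above one-third of maximum speed, so stops do not distort the peak.
5. Fit a Gaussian to F − R, because its center is the rotation rate.
6. Accept scores of at least 0.15 overall and 0.2 while spinning, with a Gaussian holding at least 80% of the difference area. Blobs qualify too. Tighten until almost no ATP-free beads pass, since those are false positives.
7. Average by concentration and fit Michaelis-Menten kinetics.
8. Compare spectral speeds of circles and other rotors, because the size of the bias is poorly established.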